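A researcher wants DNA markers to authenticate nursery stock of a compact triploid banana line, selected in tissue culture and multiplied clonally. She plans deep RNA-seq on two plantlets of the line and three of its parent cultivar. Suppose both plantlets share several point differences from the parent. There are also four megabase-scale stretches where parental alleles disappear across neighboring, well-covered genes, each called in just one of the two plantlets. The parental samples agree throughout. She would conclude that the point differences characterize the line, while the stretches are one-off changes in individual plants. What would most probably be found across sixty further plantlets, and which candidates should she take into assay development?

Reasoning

Are the stretches real? Low coverage is ruled out, and the parental samples agree. Silencing can hide an allele in one gene, but loss across megabases of neighboring genes points more toward deletion or mitotic recombination. I take them as probable DNA changes.

Does appearing in one plantlet make each a one-off? That depends on how cells reach a plantlet. Banana shoots are multiplied from multicellular meristems, which can carry several cell lineages. Each subculture passes on an uneven share of them. An old change can thus take over one shoot, remain mixed in another and vanish from a third.

What does the analysis do with a mixed shoot? A new point allele can be called when only some cells carry it. A lost allele is called only when nearly all the expressing cells lack it. A minority of intact cells supplies enough reads to make the region look parental. So the same mosaic stock can yield shared point differences and apparently private losses. The other plantlet may even carry those losses in many of its cells.

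Which history is likelier? A brand new loss would need to take over nearly all the sampled tissue of one plant, and that would have to happen four times in two plants. Older variation sorting out during propagation seems more plausible to me.

Across sixty plantlets, I would therefore expect at least some stretches to recur, in varying proportions, while the point differences are probably common but not necessarily universal. I am moderately confident about recurrence, but two plants cannot give frequencies.

She should take both the point differences and all four stretches forward. She should score them on genomic DNA from the sixty and the parent, using a quantitative allele dosage assay such as digital PCR, and keep the combination that reliably separates line from parent.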